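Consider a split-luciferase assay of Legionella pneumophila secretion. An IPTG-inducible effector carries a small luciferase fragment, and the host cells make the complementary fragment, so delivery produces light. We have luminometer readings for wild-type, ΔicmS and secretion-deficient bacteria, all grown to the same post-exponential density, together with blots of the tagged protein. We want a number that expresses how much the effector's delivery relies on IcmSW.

Begin with what generates the light. As a rough model within the detector's linear range, write L = B + kNFMA. Here B is background, k is detection efficiency, N is bacterial number, F is fusion per bacterium, M is the apparatus's working capacity, and A is this effector's efficiency in using it.

With equal numbers and expression, k, N and F cancel:

R = (mutant L − B) / (wild-type L − B) = (mutant M / wild-type M) × (mutant A / wild-type A).

We want the last factor, so R answers our question only when the capacities are equal. Matching growth phase does not ensure that. At the onset of stationary phase, ClpAP degrades the coupling protein DotL in ΔicmS cells alone. Their M falls, pulling R below one even when A is unchanged.

During exponential growth, however, DotL is intact and Dot/Icm already operates, while induction supplies F. The procedure follows from this.

1. Locate the period of equal M by immunoblotting DotL from equal cell amounts, taken hourly from early exponential through stationary phase.
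2. Equalize F with a suitable IPTG concentration, applied in early exponential phase for about 2.5 hours. Treat that duration as a starting value and verify expression.
3. Preserve M by harvesting in late exponential phase, before mutant DotL declines. Advance the induction if necessary.
4. Equalize N by washing and spinning matched numbers onto host cells. Read all wells at the same interval, such as one hour.
5. Take B from the secretion-deficient strain and compute R for the effector, RalF and SdeA.

SdeA needs the adaptors and should score low. RalF does not, so its R estimates the capacity ratio and should approach one. A lower value at equal expression calls for an earlier harvest. The model does not predict the size of the stationary-phase bias, which you can estimate by measuring RalF at both phases. Nor does the argument automatically cover native promoters, which often turn on late, or ΔicmW strains, whose DotL stability needs its own check.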